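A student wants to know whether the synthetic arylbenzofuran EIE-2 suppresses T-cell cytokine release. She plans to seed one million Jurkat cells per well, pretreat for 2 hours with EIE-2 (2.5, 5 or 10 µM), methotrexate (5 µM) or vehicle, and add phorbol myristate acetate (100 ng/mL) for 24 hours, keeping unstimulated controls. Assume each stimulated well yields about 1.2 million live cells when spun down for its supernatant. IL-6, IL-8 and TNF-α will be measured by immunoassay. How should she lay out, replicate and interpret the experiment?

Each Jurkat cell spends two hours equilibrating with the compound before PMA activates protein kinase C. Signalling begins within minutes, and cytokines accumulate over the following hours. If EIE-2 killed the cell or stopped it dividing, the supernatant could contain less cytokine without any specific suppression. However, halving the signal that way would take roughly half as many producing cells, and every stimulated well ends with about 1.2 million alive. Cell loss therefore cannot explain a substantial drop, and the modest growth is consistent with PMA slowing division.

The cell also receives no accompanying calcium signal, so its response will be selective. IL-8 is likely to be the clearest readout, TNF-α may be modest, and IL-6 may be near the detection limit. This only prevents interpretation of a cytokine that fails to rise measurably above its unstimulated control.

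I would have her proceed with unstimulated vehicle, PMA plus vehicle, PMA plus each EIE-2 dose, and PMA plus methotrexate, ideally adding unstimulated 10 µM EIE-2. She should match solvent and volume throughout, use triplicate wells in at least three independent experiments, and record live counts at harvest. After averaging the triplicates, she can compare each treatment with PMA plus vehicle, treating experiment as a block and using Dunnett's correction. Methotrexate is a comparator that may not suppress every cytokine. With these equal counts, a dose-dependent fall means that EIE-2 suppresses PMA-induced cytokine output per cell in Jurkat cells.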